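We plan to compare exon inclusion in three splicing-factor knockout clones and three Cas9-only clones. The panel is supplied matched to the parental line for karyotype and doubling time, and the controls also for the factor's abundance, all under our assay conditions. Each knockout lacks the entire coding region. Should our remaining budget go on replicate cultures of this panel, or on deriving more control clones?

Best answer: The usual fear is a truncated protein that still works, but deleting the whole coding region excludes that.

What catches my eye is that your baseline has itself been through selection. A reference that already mimics the test condition conceals part of the effect. In bacterial capture assays, for instance, supposedly blank particles can be sticky themselves, so subtracting them understates binding. With Cas9 clones, the danger is a control that makes far less protein than the parental line, leaving the knockout little to remove and making real targets look unresponsive.

That requires a shortfall, however, and your controls have the parental amount under the conditions you will use. Your comparison therefore runs all the way from normal to none. Spend the money on replicates. Grow the six clones together, calculate the fraction of transcripts including each exon, and compare knockouts with controls as planned.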